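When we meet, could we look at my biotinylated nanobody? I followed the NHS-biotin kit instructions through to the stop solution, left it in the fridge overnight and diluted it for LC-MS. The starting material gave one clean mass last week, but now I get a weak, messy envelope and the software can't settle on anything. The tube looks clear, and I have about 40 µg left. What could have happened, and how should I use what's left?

Most likely your nanobody is still there, but is now a mixture of biotinylated forms in a solution that ionises poorly. NHS-biotin reacts with lysines and the N-terminus, splitting one signal across several masses, while leftover reagent, stop solution and salts can suppress it further. Loss to the tube or overdilution is also possible, even though it looks clear.

I'd spend about 10 µg finding out and keep the rest in the fridge.

1. Check the kit's ingredients and your raw spectrum. Repeats 44 Da apart suggest PEG or detergent, which desalting may not remove, and any carrier protein could swamp your signal.

2. Clean up about 5 µg with a C4 tip, or a 7 kDa cut-off micro spin desalting column equilibrated in ammonium acetate. Use low-binding tubes and avoid diluting beforehand.

3. Inject the same amount that worked last week, alongside unmodified nanobody if you have any. If that also looks poor, suspect the instrument.

4. Deconvolute across the whole protein peak over roughly 10 to 25 kDa, including later-eluting material. Look for steps of 226 Da for plain biotin, 339 Da for LC-biotin or 473 Da for PEG4-biotin. Try this on your existing data first, as it costs nothing.

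5. If the signal is still weak, run 1 µg on a gel beside the starting material. A faint band suggests loss, while a normal one points to an MS problem. In another lane, add excess streptavidin after boiling and cooling the sample, as a band shift confirms biotinylation without MS.

If you see a ladder or shift, desalt the remainder, since free biotin competes for streptavidin, and check antigen binding. If it binds, it is probably usable as it is. If it is heavily labelled and binds poorly, repeat with fresh nanobody and about three equivalents of reagent, or use an AviTag for a single defined biotin.

If the weak signal remains unexplained, see whether the stop solution contains hydroxylamine, which costs some proteins their MS signal. That may not apply to nanobodies, so compare starting material left overnight with and without it, and if the signal drops, end future reactions by desalting instead.

Bring the kit protocol and both raw data files when we meet.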